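An inhibitor can disturb processes beside its target, and the target then gets credit for them all. Streptomycin, applied to leaves to stop chloroplast protein synthesis, also slows removal of a protective pigment, although the enzyme responsible is made outside the chloroplast. That enzyme may be responding to stalled repair. Knowing a drug's target does not tell you what it leaves alone.

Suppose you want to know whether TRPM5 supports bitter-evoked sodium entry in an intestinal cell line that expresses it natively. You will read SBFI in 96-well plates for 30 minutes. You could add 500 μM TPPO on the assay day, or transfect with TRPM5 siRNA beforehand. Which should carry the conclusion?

The drug option assumes that other sodium routes carry on undisturbed, as one might assume of the pigment enzyme. If they admit more, you will underestimate TRPM5.

In gastric HGT-1 cells, 500 μM TPPO alone rivals 3 mM caffeine's signal and roughly doubles it in combination, whereas TRPM5 knockdown removes most of caffeine's effect. The mechanism is unproven, and in your line this is only a suspicion. Still, choose siRNA.

1. Silence TRPM5 beside mock and non-targeting controls, and verify by qPCR.
2. Give every group vehicle and agonist.
3. Avoid substituting nicotine, which can shift resting sodium, or probing TRPM4 with 9-phenanthrol, which overlaps SBFI.
4. To check TPPO, run vehicle, agonist, blocker and both, titrating the blocker alone. If no dose spares the baseline, rely on knockdown.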